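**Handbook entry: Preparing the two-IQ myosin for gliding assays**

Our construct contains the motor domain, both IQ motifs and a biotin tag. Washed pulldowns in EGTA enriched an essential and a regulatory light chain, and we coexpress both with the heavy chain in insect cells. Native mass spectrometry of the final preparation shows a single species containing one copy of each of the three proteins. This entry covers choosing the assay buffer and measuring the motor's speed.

The purified motor carries two light chains on two IQ motifs, so its neck is full. A pulldown misleads when washing removes a faster-dissociating partner, often calmodulin, and leaves a tight binder beside empty sites. That possibility calls for a parallel calcium pulldown and add-back titrations. Here the recovered chains account for every site and survive purification, so proceed with the standard assay.

1. Use the motor as coexpressed and purified, because there is no vacancy for another chain to fill.
2. Attach it to a blocked, streptavidin-coated chamber, so that the tag anchors it and the head remains free.
3. Introduce fluorescent actin, followed by ordinary EGTA motility buffer containing MgATP and an oxygen scavenger to limit bleaching. Nothing about this preparation calls for added calmodulin.
4. Record several fields at a fixed temperature, because gliding speed is sensitive to temperature.
5. Report the speed distribution and the fraction of filaments moving, because an average alone can conceal stuck filaments. Name both light chains so that others can reproduce the preparation.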